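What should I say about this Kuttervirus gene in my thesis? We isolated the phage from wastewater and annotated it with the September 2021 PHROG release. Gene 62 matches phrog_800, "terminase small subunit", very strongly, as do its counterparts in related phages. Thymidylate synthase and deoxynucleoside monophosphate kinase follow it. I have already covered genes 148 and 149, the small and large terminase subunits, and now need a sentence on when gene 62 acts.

Gene 62 is probably a deoxynucleoside kinase. Your phage already has an adjacent terminase pair, this gene sits among nucleotide metabolism genes, and the Kuttervirus phrog_800 protein matches deoxynucleoside kinase structures. Your strong hit establishes only family membership. Related phages would inherit the same mistaken name, so their agreement adds nothing.

Check your own copy by building an HHblits profile against UniRef30 and searching pdb70. Consider hits with probability above 80% and E-value below 1e-3, and make sure they cover most of the protein. Then see whether relatives have the same neighborhood and a separate terminase pair.

If so, write: "Gene 62 encodes a putative deoxynucleoside kinase, which may help prepare DNA building blocks before and during replication." Record the original label, the release and your reasons for overriding it. Copying the label would wrongly place the protein in DNA packaging, later in infection. If the structural hits are uninformative or conflict with the neighbors, call the function uncertain. Activity, substrate and timing remain inferred until someone measures them.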